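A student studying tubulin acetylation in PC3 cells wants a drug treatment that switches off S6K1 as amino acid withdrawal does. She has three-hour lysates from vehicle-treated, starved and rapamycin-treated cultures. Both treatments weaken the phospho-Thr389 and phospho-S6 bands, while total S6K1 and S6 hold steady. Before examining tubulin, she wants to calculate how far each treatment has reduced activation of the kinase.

These bands arise because mTORC1 phosphorylates Thr389, activating S6K1, which then phosphorylates S6. Thr389 stops tracking activity under PF-4708671, which blocks catalysis while increasing that phosphorylation. Her drug is rapamycin, however, which suppresses mTORC1 as starvation does, so the ordinary reading holds.

The phospho-Thr389 signal is proportional to kinase amount multiplied by the fraction phosphorylated. Dividing by total S6K1 cancels the amount, giving a ratio R. The fractional reduction is therefore 1 − R(treated)/R(vehicle). She can report this for both treatments and proceed to measure tubulin acetylation as usual.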